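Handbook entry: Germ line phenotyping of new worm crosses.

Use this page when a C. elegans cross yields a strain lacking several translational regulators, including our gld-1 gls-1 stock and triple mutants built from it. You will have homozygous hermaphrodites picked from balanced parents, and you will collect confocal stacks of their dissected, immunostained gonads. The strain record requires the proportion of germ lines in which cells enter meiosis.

Never record an entry block solely because HIM-3 is absent. This usual marker is undetectable in gld-1 gls-1 even though the cells enter meiosis. Loss of RNA regulators can thus abolish a signal and reverse your conclusion while the transition still occurs.

1. Dissect about 24 hours after mid-L4 and stain for phosphorylated SUN-1 (pSUN-1), REC-8 and DNA. Use a phospho-specific antibody, because premeiotic cells also contain SUN-1.

2. Test both HIM-3 and pSUN-1 in every new genotype, in separate batches if needed. The HIM-3 failure is unexplained and known from one allele combination, so relatives are poor predictors. HIM-3 remains adequate wherever it agrees with REC-8 and DAPI.

3. Run wild type to verify the antibodies, and stain GLH-2 to verify penetration in the mutant. Neither proves that the mutant expresses your marker, so agreement among independent readouts must decide.

4. Use gld-3 nos-3 as the negative control. Avoid gld-2 gld-1, because most of its germ lines show some entry.

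5. Search from the distal tip for a steep decline in nucleoplasmic REC-8 accompanied by crescent-shaped nuclei. Accept residual REC-8, because it stays on meiotic chromosomes.

6. Record a positive when nuclei beyond this boundary carry envelope pSUN-1, with or without HIM-3. Isolated nuclei do not qualify, because dividing cells can stain. Pachytene and gametes are unnecessary, because cells may leave meiosis after entering.

7. Record a negative when nucleoplasmic REC-8 extends throughout and meiotic morphology and staining are both absent. Requiring all three protects against a failed marker.

8. If REC-8 and morphology indicate entry but the marker is missing, withhold the score and stain for an independent marker, because the blank is ambiguous.

9. Enter positive germ lines divided by germ lines scored, and name the markers so others can interpret the number. It establishes entry only, leaving axis assembly and completion untested.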